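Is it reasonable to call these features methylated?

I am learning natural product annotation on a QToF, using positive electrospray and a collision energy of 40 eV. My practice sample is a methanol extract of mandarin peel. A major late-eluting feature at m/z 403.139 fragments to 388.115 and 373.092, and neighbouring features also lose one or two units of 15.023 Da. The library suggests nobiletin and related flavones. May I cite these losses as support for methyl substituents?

Best answer: You may. Successive methyl radical losses are normal behaviour for polymethoxylated flavones.

The same inference breaks down for pyrroloiminoquinones, such as the makaluvamines of marine sponges. Their ring system apparently reorganises during fragmentation and can give off •CH₃ or CH₄ without ever having carried a methyl group. For those alkaloids, you would rely on formulas, CH₂-shifted class fragments and reference spectra.

You extracted mandarin peel, though, and your candidates are nitrogen-free flavones that lack that ring system. Their methoxy groups readily lose methyl radicals by simple bond cleavage, so routine annotation applies.

Protonated nobiletin has a calculated m/z of 403.1387. Subtracting 15.0235 once and then again gives about 388.115 and 373.092, matching your fragments. Repeat that arithmetic for the neighbouring features, inspect their library matches, and report them as putative polymethoxyflavones with the losses as supporting evidence. Estimate the number of methoxy groups from the formula, since they need not all be lost. To name a particular isomer, compare retention time and spectrum with a purchased standard.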